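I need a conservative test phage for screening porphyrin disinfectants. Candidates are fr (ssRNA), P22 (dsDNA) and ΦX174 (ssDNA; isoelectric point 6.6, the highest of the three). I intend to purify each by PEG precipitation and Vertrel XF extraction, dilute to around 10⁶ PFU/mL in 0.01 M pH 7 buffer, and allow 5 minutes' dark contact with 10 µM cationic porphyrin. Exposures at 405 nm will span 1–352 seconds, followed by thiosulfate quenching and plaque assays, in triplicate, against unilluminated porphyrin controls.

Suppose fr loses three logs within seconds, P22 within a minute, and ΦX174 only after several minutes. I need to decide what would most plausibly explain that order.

Singlet oxygen is short-lived, so killing depends on how much porphyrin gathers near a vulnerable target. On your isoelectric points, fr and P22 should be negative at pH 7 and attract the cationic dye, while ΦX174 is almost neutral. Structure matters too. The fr shell is thin and porous, with oxidisable RNA inside and a single essential maturation protein. P22 is more tightly enclosed but offers a large genome and essential tail proteins, whereas ΦX174 has a small genome in a compact capsid.

Near-neutrality could also make ΦX174 clump and appear resistant. At 10⁶ particles per mL, however, even perfectly sticky virions would take roughly a day to pair up, against minutes in your assay. PEG precipitation could leave clumps formed earlier, but small ones hardly shield against singlet oxygen. Even ten virions per plaque-forming unit would only stretch a three-log time by about a third, well short of your severalfold gap.

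The other materials seem unlikely to set the order. Residual PEG, salt and host material could weaken binding or consume oxidant, but dilution from a concentrated stock should leave very little. Vertrel is volatile and poorly soluble in water, and none of these phages has a lipid envelope for it to strip. Any direct loss from thiosulfate or dark porphyrin contact also occurs in identically handled unilluminated controls.

I would read the order as a real difference in susceptibility, most plausibly because the nearly neutral, compact ΦX174 recruits less porphyrin and gives it poorer access to critical targets, while fr is particularly exposed and P22 is intermediate. Strandedness alone cannot explain it, since the two single-stranded phages lie at opposite extremes, and three phages cannot separate charge from structure and genome chemistry. ΦX174 is the sensible conservative choice for cationic porphyrins in this buffer.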